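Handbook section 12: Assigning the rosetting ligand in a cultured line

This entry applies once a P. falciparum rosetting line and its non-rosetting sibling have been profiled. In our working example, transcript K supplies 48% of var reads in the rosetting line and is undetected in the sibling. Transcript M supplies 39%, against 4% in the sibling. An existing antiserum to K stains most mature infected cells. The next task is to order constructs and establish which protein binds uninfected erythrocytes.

1. Keep both K and M, because low transcription in the sibling does not exclude an adhesin.
2. Make both NTS-DBLα domains and raise IgG against each together, because a second immunization round costs more than extra constructs.
3. Compare erythrocyte binding and rosette disruption, because K could be unique and stain widely while merely accompanying the adhesin.
4. Assign a variant only when both assays agree with staining, because staining alone does not show function.
5. Check suspected co-display by two-color staining, because evidence for it is still sparse.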